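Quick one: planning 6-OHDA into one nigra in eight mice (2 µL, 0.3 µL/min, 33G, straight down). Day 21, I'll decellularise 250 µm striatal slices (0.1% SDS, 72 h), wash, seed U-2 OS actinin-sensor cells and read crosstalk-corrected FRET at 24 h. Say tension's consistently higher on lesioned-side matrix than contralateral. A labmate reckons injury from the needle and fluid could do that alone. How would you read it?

Let's sketch the needle first. Going straight down to the nigra, it passes roughly 3 mm behind the main body of the striatum, while its scar extends perhaps a few hundred micrometres. Two microlitres is substantial for a mouse, but slow delivery should spread it roughly 1 to 1.5 mm, keeping the saline and any ascorbate mostly in the midbrain. Mechanical damage could kill some nigral neurons, but to explain our result it would need to remodel distant striatum for three weeks. Extensive toxin-driven denervation is a much likelier cause.

Next comes SDS, which also strips some matrix components and can linger to affect seeded cells. Both sides receive the same extraction, washes and medium, so we would need consistently unequal retention to manufacture a difference. That is unlikely in thin, well-washed slices supporting healthy, spread cells, although our result applies to the matrix that survives extraction.

Could oxidised 6-OHDA or tissue background distort FRET? Crosstalk correction would not remove that, but the toxin was deposited far away, and three days of detergent removes most cellular material. Any remaining side difference should be small beside the sensor signal.

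We would read this as a lesion-associated change in striatal matrix that raises actinin tension in the reporter cells, relative to the opposite side. Needle and fluid injury alone is unlikely to explain it. Vehicle-injected mice would test that directly, and we would expect little asymmetry. The result leaves open whether stiffness, architecture or adhesive ligands changed.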